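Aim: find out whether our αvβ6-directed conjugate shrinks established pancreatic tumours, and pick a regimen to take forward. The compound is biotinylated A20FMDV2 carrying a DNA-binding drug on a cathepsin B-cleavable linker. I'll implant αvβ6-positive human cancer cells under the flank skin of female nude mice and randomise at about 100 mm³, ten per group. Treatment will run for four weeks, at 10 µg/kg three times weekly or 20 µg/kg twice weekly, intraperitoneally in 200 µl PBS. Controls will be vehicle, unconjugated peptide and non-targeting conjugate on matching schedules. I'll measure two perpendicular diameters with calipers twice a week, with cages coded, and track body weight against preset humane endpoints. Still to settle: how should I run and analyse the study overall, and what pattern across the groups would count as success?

Let's start with what calipers feel: cancer cells, stroma, dead tissue, fluid and skin. Residual scar could hide some killing, but fluid changes are unlikely to mimic sustained shrinkage of a 100 mm³ tumour while controls grow. Endpoint histology will show what remains.

Could too little conjugate get there from the abdomen? At roughly 4 kDa, we inject about 50–100 pmol per mouse. Peptides this size generally cross the peritoneum well, and even a tenth surviving in a few millilitres gives low nanomolar levels. Clearance will be quick, but this peptide binds tightly and is internalised, and DNA damage outlasts exposure. With a potent payload, losses would have to be nearly complete, so we have little reason to change route.

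What would we see if targeting contributed nothing? Released drug or nonspecific uptake would affect tumours about equally with either conjugate. Our matched non-targeting groups cover that, making them the decisive comparison.

We can run the study as planned, randomising within tumour-size strata, mixing treatments across cages and calculating volume as length × width²/2. We model log volume over time with mouse-level random effects, prespecifying day-28 comparisons of targeted against non-targeting conjugate for each schedule. We set rules beforehand for unmeasurable tumours and early removals, and report each mouse's change from baseline. After dosing, we follow regrowth and time to endpoint, then stain for viable tumour and αvβ6.

Success means that targeted conjugate beats both vehicle and non-targeting conjugate, with little effect from peptide alone and acceptable body weight. To claim shrinkage, volumes must fall below their starting values, say by 30% on consecutive readings. Otherwise we have growth inhibition. We take forward the tolerated regimen with the deepest, most durable response, remembering that the two deliver 30 and 40 µg/kg weekly, so we can't credit any advantage to spacing alone.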